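The dye resazurin is meant to estimate cell number, since living cells convert it into a fluorescent product. In hormone-deprived prostate cancer monolayers, however, anti-androgens can raise fluorescence while cell number stays flat. Each cell probably converts more dye, so an inhibitor looks like a growth stimulant.

MG132 blocks the proteasome, and should make an introduced protein accumulate if the proteasome normally destroys it. Yet long, strong treatment can lower the protein, because its messenger RNA falls for unknown reasons. In each assay, a drug shifts a quantity that the experimenter had assumed constant.

**Exercise**

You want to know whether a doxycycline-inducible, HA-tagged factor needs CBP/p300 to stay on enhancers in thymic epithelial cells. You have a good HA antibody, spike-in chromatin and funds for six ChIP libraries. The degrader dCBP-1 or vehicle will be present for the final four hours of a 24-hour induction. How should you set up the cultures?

**Solution**

The treated cells manufacture the protein whose binding you will measure. Whenever a drug can reach the production of a signal, the readout mixes that effect with the intended one. Protein abundance here corresponds to dye conversion per cell, or to the RNA supply under MG132.

The parallels cannot give the direction. Evidence from one thymic line indicates that even brief CBP/p300 degradation can raise transgene expression. At equal doxycycline doses, surplus protein could therefore mask weakened binding. Spike-ins do not correct this, and dividing by abundance is unreliable because binding can be saturable or cooperative.

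Match abundance experimentally. Give the vehicle arm, say, 1 μg/ml doxycycline, and titrate the degrader arm separately on the full schedule. Choose the dose that gives equal nuclear HA by quantitative immunoblot. Then prepare three ChIP pairs, confirming matched protein and CBP/p300 loss in each batch.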